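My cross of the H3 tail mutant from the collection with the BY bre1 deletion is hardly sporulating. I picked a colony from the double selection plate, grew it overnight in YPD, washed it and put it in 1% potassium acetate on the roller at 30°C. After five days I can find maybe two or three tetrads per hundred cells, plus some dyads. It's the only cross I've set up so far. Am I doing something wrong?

Probably not. BY strains sporulate poorly, and a few percent with some dyads is ordinary at five days. That is enough to dissect with some hunting. To improve the yield:

1. Move the culture to 23 to 25°C and give it 7 to 10 days in total.
2. For a fresh attempt, patch the diploid on fresh GNA presporulation plates on two successive days.
3. Transfer to 2 mL of 1% potassium acetate with 0.005% zinc acetate at an OD600 of about 1, keeping it well aerated. Supplement the diploid's auxotrophies, using about a quarter of the usual amounts.

Run two diploid colonies alongside BY4743. If yours do much worse, try another isolate or use random spore analysis. Genotype both H3 loci in the spores, since the bre1 parent contributes wild type copies. If many dissected spores die regardless of genotype, check the H3 parent's ploidy by flow cytometry, since these library strains can become diploid and still mate, giving a triploid.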